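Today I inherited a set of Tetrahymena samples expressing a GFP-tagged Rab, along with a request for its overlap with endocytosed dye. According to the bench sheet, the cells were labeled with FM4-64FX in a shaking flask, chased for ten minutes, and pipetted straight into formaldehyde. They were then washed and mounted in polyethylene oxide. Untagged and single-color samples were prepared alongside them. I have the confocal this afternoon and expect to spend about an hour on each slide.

An hour in polyethylene oxide makes me pause. Living Tetrahymena held that way can develop apparent multivesicular phagosomes, which take up FM4-64 and turn up in more cells the longer the coverslip is on. With live mounts I would look through the dye channel first, accept only cells with few or none, and keep making new slides.

These cells, though, went from the flask into fixative. They were swimming until they were fixed, and they met the polymer and coverslip only afterward. They cannot build new compartments on the slide. I therefore need no exclusion rule or slide deadline for that response. Discarding cells for having large stained structures would only remove part of the population I was asked to describe.

I will do the standard analysis.

1. I will use the untagged and single-color samples to check autofluorescence and bleed-through, then choose settings that avoid saturation and hold them constant.
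2. I will move systematically across each slide and take every intact, well-preserved cell, without letting agreement between the colors influence my choice.
3. I will record both channels together in single confocal planes at comparable depths, keeping exposure low to limit bleaching.
4. I will subtract background and threshold each channel separately to retain the bright structures, using the same procedure throughout.
5. For the dye score, I will sum dye intensity in pixels belonging to both masks and divide by its sum over the whole dye mask. I will calculate the GFP score in the corresponding way.
6. I will report both values for each cell, with their spread and the number of independent cultures.

The legend will say that the values describe cells fixed after a ten-minute chase. I can spend the planned hour on each slide.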